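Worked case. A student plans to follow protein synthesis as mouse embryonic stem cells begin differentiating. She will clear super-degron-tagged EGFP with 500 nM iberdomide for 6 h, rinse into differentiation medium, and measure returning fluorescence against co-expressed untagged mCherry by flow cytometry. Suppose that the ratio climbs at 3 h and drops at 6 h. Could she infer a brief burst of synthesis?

Changing cell size is the obvious worry, but it affects both colours and largely cancels in the ratio. The weaker assumption is that destruction stops when its trigger is rinsed away. Wherever a drug is supplied in great excess, even a small retained fraction could remain active, so the later signal may reflect loss as well as production.

Here iberdomide is at hundreds of times its half-maximal concentration or more. Retention is an unproven explanation, but after 0.1–1 μM this reporter rises at 3 h and falls by 6 h without any differentiation cue. She would be crediting development with an effect of dosing.

She should clear the reporter with 10 nM for 6 h, which works almost as fast and permits roughly 70% recovery within 3 h, still present at 24 h. She should sample at 0, 3, 6 and 24 h in both maintenance and differentiation media, each with washed vehicle controls, and interpret differences only once recovery holds in maintenance medium.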